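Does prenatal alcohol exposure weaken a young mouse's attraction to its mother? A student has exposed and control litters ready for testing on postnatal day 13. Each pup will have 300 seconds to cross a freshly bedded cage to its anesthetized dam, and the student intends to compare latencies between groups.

A pup first waits and then travels, so recorded latency = min(waiting + travel, 300 seconds). With only clean bedding underfoot, most pups may freeze although the dam is present. As waiting nears 300 seconds, both groups score the maximum whatever their attraction.

It follows that waiting must be shortened, and its likely cause is unfamiliarity. For every trial, mix 30 cc of that litter's soiled bedding into 100 cc of clean corncob, spread evenly so it favors no direction. These amounts are provisional, so verify that most untreated pups reach her.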